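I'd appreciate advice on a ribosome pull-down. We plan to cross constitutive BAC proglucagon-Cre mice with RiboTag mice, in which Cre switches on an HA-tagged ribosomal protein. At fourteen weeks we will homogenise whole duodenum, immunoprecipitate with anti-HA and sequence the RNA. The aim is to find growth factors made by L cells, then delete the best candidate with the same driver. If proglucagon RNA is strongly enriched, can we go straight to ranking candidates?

A list ranked that way could present stromal growth factors as L-cell products. In mouse small intestine, this driver marks GLP-1-negative mesenchymal cells in the villus core, and your homogenate would pool any tagged ribosomes from them with those from L cells. Proglucagon enrichment shows only that L cells are among the sources. A knockout with the same driver could then appear to confirm the mistake.

Find out where the tag is before you sequence.

1. Fix duodenum from fourteen-week-old RiboTag littermates with and without Cre. Match the age, because labelled stroma is undetected at birth, sparse at day 10 and often clustered by day 18. A direct proglucagon reporter is no substitute, as it shows recent expression while your tag records permanent recombination.

2. Co-stain HA and GLP-1. Above all, examine the lamina propria as a separate compartment. Tagged, hormone-negative mesenchymal cells seen there only with Cre mean that your pull-down has a stromal source.

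3. A workable way to describe those cells further is to stain HA with vimentin and, separately, with α-smooth muscle actin. Expect each to mark only part of the population. Vimentin also appears in a minority of L cells, so weigh cell position, shape and GLP-1 together.

4. If stroma is tagged, treat the sequencing data as a mixed profile. Locate each leading candidate in sections alongside GLP-1 before calling it an L-cell product.

5. For the knockout, assume that some villus stroma is targeted. Whether deletion there has any effect remains a question for your particular gene. If labelled stroma expresses it, testing whether an epithelium-restricted driver gives the same phenotype is a reasonable control. Do not assign the phenotype to L cells using proglucagon-Cre alone.

Cut the sections first, and choose your knockout candidate from the transcripts you can place in GLP-1-positive epithelium.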